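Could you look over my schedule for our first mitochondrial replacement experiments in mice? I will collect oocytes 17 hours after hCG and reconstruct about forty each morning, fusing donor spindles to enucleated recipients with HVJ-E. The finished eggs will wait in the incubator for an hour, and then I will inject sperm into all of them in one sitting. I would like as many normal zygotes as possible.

Move the sperm injection to the beginning, and split the forty into groups you can finish without stopping. Reconstruction itself can trigger activation despite the gentleness of HVJ-E, and your incubator wait would let meiosis restart in unfertilized eggs.

1. Perform ICSI on intact recipients, avoiding the spindle.
2. Place them straight into about 2.5 µM cytochalasin B for 5–10 minutes.
3. Enucleate with a 15 µm pipette, and collect the donor spindle with a 12 µm pipette.
4. Dip half the karyoplast in HVJ-E for 40–60 seconds, slip it beneath the zona, and hold it against the membrane for 3–5 minutes.
5. Rinse well once fused, so that the drug does not prevent polar body release.

Count the fraction of reconstructed eggs showing two pronuclei and a second polar body, aiming for roughly your ICSI-only rate. Laboratories have not all seen a benefit, and eggs younger than yours may gain less. Before committing, divide each morning's collection between the two schedules at matched age until you have about 80 in each.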